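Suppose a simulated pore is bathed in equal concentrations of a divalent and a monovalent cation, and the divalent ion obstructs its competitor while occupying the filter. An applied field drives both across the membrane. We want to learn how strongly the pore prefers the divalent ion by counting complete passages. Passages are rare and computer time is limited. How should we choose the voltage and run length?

Each expected count is rate times duration, N = k(V)t, so the ratio is R = k₂(V)/k₁(V), divalent over monovalent. Duration cancels, but voltage cancels only if both rates scale alike. In modeled CaV1 they do not: R falls from tens at 100 mV to about one at 200 mV. The field may loosen calcium's block, or scaled charges and backbone restraints may leave that block too delicate. Increasing t improves precision without changing the rates. Therefore run long near 100 mV, and adopt a higher voltage only if both ratios agree within tight confidence intervals.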